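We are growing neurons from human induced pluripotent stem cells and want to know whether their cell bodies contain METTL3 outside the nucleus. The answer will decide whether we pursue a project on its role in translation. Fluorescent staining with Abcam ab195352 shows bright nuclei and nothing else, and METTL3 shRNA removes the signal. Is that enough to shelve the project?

Keep it open. Although ab195352 passes knockdown tests, it largely overlooks cytoplasmic METTL3 in immunofluorescence, so those empty cell bodies cannot establish absence. Stain new cultures with Proteintech 15073-1-AP, which detects both pools, using your shRNA cells to judge background. Confirm cytoplasmic sensitivity against blots of clean nuclear and cytoplasmic fractions and, ideally, anti-tag staining of tagged METTL3. Your Abcam antibody will serve for the blots, where it recognizes both pools. This behavior is documented by only one laboratory, so let those checks in your own neurons decide.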